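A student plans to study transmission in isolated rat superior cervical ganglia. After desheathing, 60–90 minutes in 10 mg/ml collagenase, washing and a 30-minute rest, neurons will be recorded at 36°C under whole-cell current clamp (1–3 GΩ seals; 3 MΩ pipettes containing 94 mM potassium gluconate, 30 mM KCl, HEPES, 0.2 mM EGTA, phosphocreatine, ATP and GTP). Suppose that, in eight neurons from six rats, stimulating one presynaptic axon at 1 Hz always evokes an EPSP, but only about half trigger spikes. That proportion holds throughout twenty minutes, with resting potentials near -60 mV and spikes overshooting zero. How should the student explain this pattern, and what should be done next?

The useful comparison is between the EPSP's fluctuation and its distance from threshold. An EPSP on every trial shows that the axon is being recruited and is releasing transmitter. From -60 mV, firing needs roughly 15–25 mV of depolarization. If an input releases a few tens of quanta, random variation of roughly 20% moves its EPSP by several millivolts, easily enough to cross threshold on some trials and miss on others.

You might wonder whether break-in has made a reliably suprathreshold synapse look marginal. A 1–3 GΩ seal adds only 0.3–1 nS, against a resting conductance of roughly several nanosiemens, and a brief EPSP is limited largely by membrane capacitance anyway. That leak could nudge an already marginal input but could hardly halve a strong one. The resting potentials and overshooting spikes also argue against serious injury. Dialysis through a 3 MΩ pipette exchanges small solutes within a few minutes and larger ones more slowly, so an important washout effect should appear as drifting spike probability. An immediate shift that then stays fixed is possible, but unlikely.

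Depletion or desensitization could also weaken transmission. However, twenty minutes at 1 Hz is 1,200 stimuli without decline, so supply is keeping pace, and acetylcholine is cleared in milliseconds compared with the one-second interval. Any steady depression simply makes the result specific to that frequency.

The student should explain these as synapses whose strength straddles firing threshold, with fluctuating quantal release most likely deciding which trials produce spikes. Next, record the same input's currents under voltage clamp, convert them to conductances, and find the cell's threshold synaptic conductance, ideally by dynamic clamp. About half the events should exceed it. Counting spikes in cell-attached mode before break-in is an easy addition, and I would expect it to show similar intermittent firing.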